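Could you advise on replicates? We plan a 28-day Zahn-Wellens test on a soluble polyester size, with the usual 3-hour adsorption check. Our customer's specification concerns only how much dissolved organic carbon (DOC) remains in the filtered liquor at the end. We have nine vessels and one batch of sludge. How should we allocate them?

You are following a disappearance, which calls for care, because a loss with several routes exaggerates whichever one gets the credit. With polyesters, fragments can probably stick to sludge or glass long after a clean 3-hour check. Anyone claiming biodegradation therefore needs oxygen uptake alongside DOC.

Your specification, however, asks what stays dissolved. Carbon that sticks and carbon that is respired are equally absent from the filtrate, so late sorption cannot make your answer wrong.

Run the ordinary test, with four polymer vessels, three blanks and two references. Filter all samples alike, subtract the mean blank, and report the DOC remaining at day 28 with its spread between vessels.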